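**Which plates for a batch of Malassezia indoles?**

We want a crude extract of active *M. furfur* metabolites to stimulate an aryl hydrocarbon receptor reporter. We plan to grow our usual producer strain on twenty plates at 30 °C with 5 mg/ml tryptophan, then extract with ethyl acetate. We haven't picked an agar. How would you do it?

**Best answer**

The traditional choice, Tween 80 agar, is very spare, and cells given a precursor with little else can make less product than they are capable of. With tryptophan at 0.5 mg/ml or below, that agar can leave a good producer pale, possibly for lack of added sulfur, so that it gets ranked as weak.

You, however, are harvesting material from a known producer at ten times that concentration, and this is an established use of the medium. Pour Tween 80 agar with your 5 mg/ml L-tryptophan, incubate at 30 °C until the plates are well browned, and extract as planned.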